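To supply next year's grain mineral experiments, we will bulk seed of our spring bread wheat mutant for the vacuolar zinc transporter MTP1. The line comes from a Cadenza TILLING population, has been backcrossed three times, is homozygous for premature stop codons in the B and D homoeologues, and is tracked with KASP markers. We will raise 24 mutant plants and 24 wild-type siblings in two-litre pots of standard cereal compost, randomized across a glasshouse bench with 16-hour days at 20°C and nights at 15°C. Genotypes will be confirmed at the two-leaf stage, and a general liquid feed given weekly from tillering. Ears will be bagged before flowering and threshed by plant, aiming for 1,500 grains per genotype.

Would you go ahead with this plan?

The yield target looks comfortable. Getting 1,500 grains from 24 plants takes about 63 per plant, and Cadenza in two-litre pots under these conditions should normally give a few hundred. Even a sizeable loss of fertility, or some poor set inside the bags, would leave enough.

I wondered whether losing a vacuolar zinc transporter might make the plants too sickly to set seed. That seems unlikely here, since such a defect should matter most under excess zinc, which standard compost and a general feed will not supply. The A homoeologue, presumably intact, should give further protection. It could also soften next year's mineral phenotype, but that concerns what the line can reveal and has no bearing on how to multiply it.

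Background mutations will remain after three backcrosses, although wild-type siblings are the appropriate comparison, and threshing by plant keeps any odd family traceable. Mistaken identity and outcrossing are well covered by the KASP check and bagging, especially in a crop that mostly self-pollinates.

The other way a bulk can mislead is through the mother plants' environment, which affects seed size and mineral reserves. Here both genotypes share a compost, feed and randomized bench, so the lots should be comparable, and any consistent difference in their zinc content would most plausibly be genetic. Seed reserves should also contribute little to the minerals in grain harvested from next year's plants.

Yes, I would go ahead exactly as described.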